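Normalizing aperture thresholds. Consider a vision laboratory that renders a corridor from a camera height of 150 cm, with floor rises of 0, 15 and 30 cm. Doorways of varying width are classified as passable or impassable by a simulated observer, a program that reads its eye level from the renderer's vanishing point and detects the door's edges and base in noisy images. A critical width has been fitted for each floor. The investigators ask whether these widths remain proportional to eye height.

The observer here takes its eye level directly from the vanishing point. Human viewers of displayed scenes may place it elsewhere and shift it upward with a raised floor, which is why their subjective eye height must be measured scene by scene. This program can do neither, so geometric eye height is the correct denominator.

Subtract each rise from the camera height to obtain 150, 135 and 120 cm. Divide each critical width by its corresponding height, and compare the ratios using confidence intervals from repeated runs. A constant ratio indicates proportional scaling.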